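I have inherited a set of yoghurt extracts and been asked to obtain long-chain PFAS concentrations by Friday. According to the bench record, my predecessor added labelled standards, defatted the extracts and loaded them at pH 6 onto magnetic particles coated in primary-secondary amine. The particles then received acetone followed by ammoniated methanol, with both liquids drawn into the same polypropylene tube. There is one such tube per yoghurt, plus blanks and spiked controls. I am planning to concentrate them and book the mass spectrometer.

My first question is whether anything has been separated from the material I am about to measure. Acetone by itself can take most long-chain PFAS off this coating. Had it been discarded or given to someone else, I would expect the ammoniated methanol to read misleadingly low.

But the record puts both liquids in one tube. Whichever solvent released the analytes, I have them, so there is no fraction to choose and no reason to repeat the extraction or investigate how they divided.

I will go ahead as planned. I will take each whole eluate almost to dryness under nitrogen, dissolve the residue in 200 µL of methanol, and move it to a polypropylene vial with a fluoropolymer-free cap. Then I will quantify against the labelled standards.

Since yoghurt is a different matrix from milk, I will read the existing controls as I always would. I want acceptable blanks, corrected recoveries between 70% and 120%, and replicate relative standard deviations under 20% before I release the numbers.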